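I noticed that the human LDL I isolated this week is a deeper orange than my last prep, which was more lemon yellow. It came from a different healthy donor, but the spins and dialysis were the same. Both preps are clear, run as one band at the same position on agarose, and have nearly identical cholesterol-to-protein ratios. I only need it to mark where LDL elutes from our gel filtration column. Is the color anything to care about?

No, the color is almost certainly normal donor variation, and the prep is fine for marking your column. LDL gets its color from the carotenoids it carries, mainly beta-carotene and lycopene, and their levels vary severalfold between healthy people. Someone who eats plenty of carrots or tomato products can give distinctly orange LDL. A more concentrated prep also looks deeper, so if you're curious, compare the two at the same protein concentration.

Oxidation tends to bleach LDL and make it migrate faster on agarose. Your clear solutions, matching bands and matching cholesterol-to-protein ratios give you no reason for further testing.

Run it with the same buffer, flow rate and injection volume as your samples. On a typical 10/300 analytical column, about 50 to 100 µg of LDL protein should give a clear peak at 280 nm. Spin it for five minutes at about 10,000 g before loading, and record the elution volume at the peak apex. If you collect fractions, allow for the delay volume between the detector and collector.

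Keep the remainder dark at 4 °C with about 0.3 mM EDTA and use it within a few weeks. Avoid freezing or vortexing, since either can produce aggregates that elute in the void volume.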